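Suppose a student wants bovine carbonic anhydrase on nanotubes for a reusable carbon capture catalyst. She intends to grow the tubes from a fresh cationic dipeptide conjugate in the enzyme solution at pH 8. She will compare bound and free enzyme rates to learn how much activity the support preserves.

**Why might her comparison mislead?** Losses could come from the starting solution. Some such conjugates inhibit bacterial RubisCO when unassembled, while their isolated nanotubes hardly affect it.

**Does that apply to her enzyme?** This is unsettled. She can check by incubating it with buffer, fresh peptide, isolated tubes, or a blank matching the peptide's pH and trifluoroacetic acid content, then assaying without pelleting.

**What should her default be?** She should assemble the tubes alone for about three days, pellet them, resuspend them in clean buffer, and only then load the enzyme.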